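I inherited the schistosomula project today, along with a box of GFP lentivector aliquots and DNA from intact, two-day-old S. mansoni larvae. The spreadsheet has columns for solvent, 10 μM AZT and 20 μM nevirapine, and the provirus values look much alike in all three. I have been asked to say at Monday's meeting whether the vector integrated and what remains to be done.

I could blame poor AZT activation, but nevirapine needs none. Still, I cannot call this failure, since matching columns are what I should expect from intact schistosomula even with integration. That expectation has a small evidence base, so I need independent checks.

I will compare equal doses of DNase-treated vector, one active and one heated for two hours at 65°C. I will also sequence the stored DNA for junctions where the vector's terminal CA touches host sequence. If heat erases the signal and those junctions turn up, I can support transduction. Until then, my answer is undecided.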